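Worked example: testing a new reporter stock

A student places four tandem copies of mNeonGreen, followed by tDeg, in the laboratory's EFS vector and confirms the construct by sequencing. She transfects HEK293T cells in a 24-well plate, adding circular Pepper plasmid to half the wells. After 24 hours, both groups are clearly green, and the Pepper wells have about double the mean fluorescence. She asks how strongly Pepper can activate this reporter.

Answering "twofold" would mistake a property of the vector for a limit of the reporter. The green control suggests that EFS, although weaker than CMV, produces protein faster than degradation clears it. She should reclone under UbC and miniCMV, test both with and without comparable Pepper expression, and divide the mean with Pepper by the mean without. The best construct has the highest ratio while retaining a nearly dark control and adequate signal. UbC is the likeliest choice, at roughly tenfold, but support for that figure is narrow, so her own comparison should decide.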